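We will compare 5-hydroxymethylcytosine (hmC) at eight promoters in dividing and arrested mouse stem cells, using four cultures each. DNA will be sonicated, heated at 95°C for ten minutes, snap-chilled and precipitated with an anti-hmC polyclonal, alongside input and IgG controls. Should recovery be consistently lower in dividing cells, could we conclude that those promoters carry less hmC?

Division changes this target's surroundings, and a narrow detector can read altered context as absence. Sequence searches similarly overlook paired transcription factor sites when close spacing changes one half's preferred bases. Here the candidate is hmC facing newly made, unmodified cytosine, which one polyclonal barely binds although it recognises hmC facing methylcytosine or hmC. That could make dividing cells look depleted.

However, this preference requires an opposite strand, and your heating and chilling separate the strands before the antibody meets them. Former partners can no longer affect capture. I support the usual interpretation: calculate recovery relative to input, compare it with IgG, and report a reproducible decrease as less hmC at those promoters.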